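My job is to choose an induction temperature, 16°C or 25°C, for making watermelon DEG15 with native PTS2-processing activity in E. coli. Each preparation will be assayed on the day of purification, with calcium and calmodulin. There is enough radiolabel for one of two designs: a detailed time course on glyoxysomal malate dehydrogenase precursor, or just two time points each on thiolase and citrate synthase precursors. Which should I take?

Degradation during storage comes to mind first, but same-day assays mean that I won't be storing anything. I should think more about the fact that I'm optimising against a proxy. If a crude activity can satisfy the proxy as well as the refined one I want, I'll select for whichever preparation has more total activity. Extra time points would only make the wrong ranking more precise.

Can a crude activity satisfy either design? It can the first. The malate dehydrogenase junction is known to be unusually susceptible, and an unrelated protease cuts it properly. DEG15 itself has a general protease form that does too. I could get lovely curves, name a winning temperature and scale up an enzyme with no specific activity.

I'll take the second design, since maturing malate dehydrogenase in vitro doesn't show native processing. I'll spin both translations at 50,000 × g for 20 minutes, combine 10 µL with 10 µL of enzyme, and sample after three hours and overnight at 30°C. A temperature qualifies only if thiolase and citrate synthase both give sharp mature-sized bands that buffer and inactive enzyme don't. Neither temperature may qualify, even with 2 mM calcium and calmodulin, so I'll ask for plant-derived dimer to check that the substrates are cleavable. If both fail, I'll keep the standard and propose complementing a deg15 knockout plant.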